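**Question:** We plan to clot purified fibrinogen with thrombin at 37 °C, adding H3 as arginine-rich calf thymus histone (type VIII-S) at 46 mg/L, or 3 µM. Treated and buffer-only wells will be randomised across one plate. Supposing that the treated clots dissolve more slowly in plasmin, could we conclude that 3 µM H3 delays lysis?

**Best answer:** Plate position is the usual worry, but randomising covers that. I'd look at where you turn the weight of a whole preparation into the concentration of one ingredient. Whatever else contributes to a total gets credited to that ingredient. Gut physiologists meet this when they call all phosphate absorption diffusion: carrier proteins move some of it, so the tissue seems leakier than it is.

Your balance weighs every histone that co-purified with H3. You would overstate the H3 dose, and might credit it with another protein's effect.

By LC-MS/MS, type VIII-S is mostly H4 and H2 variants, with little H3, although variation between lots is uncharted. You could conclude only that mixed core histones at 46 mg/L delay lysis. Report that with the lot number, and check the composition by LC-MS/MS and a 15% gel against purified standards. For a claim about H3, use recombinant or individually purified H3.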